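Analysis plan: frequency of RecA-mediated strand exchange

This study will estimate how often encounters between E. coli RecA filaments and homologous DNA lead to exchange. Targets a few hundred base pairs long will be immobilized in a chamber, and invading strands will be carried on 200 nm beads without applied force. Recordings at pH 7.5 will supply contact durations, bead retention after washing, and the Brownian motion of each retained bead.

Most investigators would begin with an ordinary blunt PCR product, but it would yield almost no events to analyze under these conditions. Our primary analysis will therefore use gel-purified hybrids whose anchored strand extends 35–40 nucleotides beyond each end of the outgoing strand. Both extensions will be complementary to the invader.

Efficiency will equal wash-resistant tethers divided by encounters exceeding 200 ms, and will not be interpreted as the fraction of targets converted. We anticipate about 0.1–0.2. Only tethers whose motion matches a full-duplex standard will be classed as products.

The required number of 15-minute fields will be desired products / (encounters per field × 0.15 × 0.65). Because the assumed efficiency and product fraction have limited support, pilot values will replace them.

Reactions without RecA, with ADP and with heterologous DNA will define background, which should be a few percent or less. Release of beads attached to the outgoing strand will independently test displacement. Since the extensions may permit RecA-assisted annealing, we will draw no conclusions about initiation within intact duplex.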